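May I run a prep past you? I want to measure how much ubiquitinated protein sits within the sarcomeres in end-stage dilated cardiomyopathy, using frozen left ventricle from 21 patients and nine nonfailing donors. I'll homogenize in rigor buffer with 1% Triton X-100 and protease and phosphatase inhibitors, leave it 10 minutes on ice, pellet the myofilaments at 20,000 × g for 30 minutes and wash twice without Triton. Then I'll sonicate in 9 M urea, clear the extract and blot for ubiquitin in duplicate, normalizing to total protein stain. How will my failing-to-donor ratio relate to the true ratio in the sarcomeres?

A ubiquitinated protein in this homogenate is sorted only by whether it dissolves in Triton and whether it sediments. One within a sarcomere pellets, but so does one in an aggregate or an insoluble desmin deposit. Both stay through the washes, dissolve substantially in urea and appear in the same lane.

Aggregates contribute little protein mass, but they are rich in ubiquitin, whereas only a small fraction of sarcomeric protein carries it. They also accumulate in end-stage failing hearts, so neither the donor comparison nor total protein staining cancels them. As a rough illustration, extra aggregate signal equal to half the donor signal would turn a true ratio of 1 into 1.5, which is plausible here.

During the incubation and spin, the protein also meets deubiquitinases that ordinary inhibitor cocktails block poorly. Cold slows them, and similar fractional losses would cancel between groups, so this is probably the smaller bias. Adding fresh N-ethylmaleimide at 10–20 mM would limit it.

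The measured ratio will most likely overstate the true sarcomeric ratio, and should be reported as Triton-insoluble ubiquitinated protein. Assigning the increase to sarcomeres requires further evidence, such as imaging ubiquitin with α-actinin and p62 to quantify striated signal separately from deposits.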